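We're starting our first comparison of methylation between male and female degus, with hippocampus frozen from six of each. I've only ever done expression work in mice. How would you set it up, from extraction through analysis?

I'd use whole-genome enzymatic methyl sequencing (EM-seq) on all twelve animals individually. It covers the genome evenly and needs no species-specific probes. If that is too expensive, reduced representation bisulfite sequencing covers CpG islands well but misses many enhancers. Both read 5mC and 5hmC together, and 5hmC is abundant in brain, so consider nanopore if separating them matters.

Use the same hippocampal region and side throughout, since differences in cell composition can masquerade as methylation differences. Extract from 10 to 20 mg with a combined DNA/RNA kit such as AllPrep, which leaves you matched RNA for expression. Quantify by Qubit, check integrity, and balance the sexes across every batch. Record age, litter and reproductive state.

Shear 100 to 200 ng of DNA to about 300 bp, including the kit's unmethylated lambda and methylated pUC19 controls. Sequence paired 150 bp reads to 15 to 20 times usable coverage, roughly 70 to 90 Gb raw per animal. Run the libraries shallowly first, looking for lambda conversion above 99.5% and pUC19 CpG methylation above about 95%. Don't judge conversion from non-CpG sites, because neurons really do methylate them.

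Process reads with nf-core/methylseq against the Octodon degus assembly, trim biased read ends, and merge the two strands of each CpG. Keep sites with at least five reads in five animals per sex. Mask likely SNPs, which matter much more than in inbred mice because a C to T variant looks unmethylated. Inspect a PCA, then call regions with dmrseq at 5% FDR, prioritising differences above ten percentage points. Six per sex should reveal large regional effects but will miss subtle ones.

Analyse the X separately, identifying its scaffolds from male to female depth if necessary. If the assembly came from a male, check depth along scaffolds before the coverage filter and set aside stretches where it is much lower in females, as these may be misplaced Y. X inactivation gives you a handy positive control: many X-linked CpG island promoters should be partly methylated in females and nearly unmethylated in males.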